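Does a step labelled "stop" always stop anything? To time protein transport, researchers briefly feed trypanosomes radioactive amino acids and then flood them with ordinary medium. Certain lines keep incorporating label, perhaps from supplies inside the cell, which hides the earliest departures.

In targeted nanopore sequencing, unwanted DNA ends are dephosphorylated to keep adapters off. They probably remain able to attach by one strand, and amplified cDNA has so many ends that unproductive adapters tie up the pores. Both methods count on a reaction having ceased when enough continues to matter.

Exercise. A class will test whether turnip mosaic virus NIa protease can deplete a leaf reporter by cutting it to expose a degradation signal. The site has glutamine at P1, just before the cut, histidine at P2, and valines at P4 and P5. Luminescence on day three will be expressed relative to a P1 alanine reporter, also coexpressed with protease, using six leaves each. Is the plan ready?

Solution. The reference reporter resembles the diluted culture and the treated DNA, because its inertness is presumed. If it too is cut and lost, the denominator shrinks, and depletion looks weaker than it is.

There are specific grounds for doubt. Replacing P1 with alanine can leave an NIa site cleavable when P5 is valine. The likely explanation is a cut one residue earlier, which places that valine at P4 and the small alanine at P1′, the first position after the cut. Only one protein supports this account, so treat it as something to test.

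Before running, inspect the mutant in shifted registers. The upstream one fits, so convert both P2 and P1 to alanine and inspect again. Blot versions tagged at both ends, since one fragment is designed to vanish. With active protease, an acceptable reference should show no fragments and match its inactive-protease control.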